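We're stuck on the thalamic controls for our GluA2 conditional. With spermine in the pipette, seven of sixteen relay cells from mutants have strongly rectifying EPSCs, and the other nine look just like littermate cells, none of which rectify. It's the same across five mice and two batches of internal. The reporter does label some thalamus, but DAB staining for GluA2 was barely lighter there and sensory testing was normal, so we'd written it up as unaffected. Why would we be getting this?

Your Cre has most likely deleted GluA2 in a subset of relay cells. Cells that lose both copies rectify strongly while their neighbors look normal, which fits your split, the clean littermates and the reporter labeling. DAB is nonlinear and expressing cells can mask negative neighbors, so a barely lighter stain can hide substantial deletion. The remaining cells may also be enough for normal sensory tests.

To confirm it, I would do the following:

1. Patch reporter-positive and negative neighbors in mutants, keeping the nucleus and stimulated pathway constant, since inputs can differ in rectification. Rectification should largely follow the label, although some labeled cells may be normal, because the reporter needs one recombination event and the knockout needs two.
2. Apply 50 to 100 µM NASPM, which should strongly suppress EPSCs in the rectifying cells.
3. Run PCR for the deleted allele on thalamic punches. Include ear or tail DNA to catch germline deletion, which would leave only one copy for Cre to remove.
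4. If the reporter and physiology disagree, fill cells with biocytin and stain for GluA2 by fluorescence, using an antibody that doesn't recognize GluA3.

I would revise "unaffected" to say that 7 of 16 cells showed rectification consistent with mosaic deletion (exact 95% interval about 20 to 70%, wider if cells cluster by mouse), and give the counts per mouse. Report the sensory results separately, as preserved task performance. If your conclusions require an intact thalamus, use local AAV-Cre in your target region, or delete in thalamus alone to test its contribution.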